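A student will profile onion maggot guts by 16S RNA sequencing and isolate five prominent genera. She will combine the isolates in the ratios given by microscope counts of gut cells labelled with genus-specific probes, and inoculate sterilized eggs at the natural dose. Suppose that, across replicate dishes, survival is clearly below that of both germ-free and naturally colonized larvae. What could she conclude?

An RNA survey followed by a harmful inoculum suggests distorted ratios. Because rRNA per cell varies, a recipe copied from RNA reads can oversupply one member and make otherwise helpful strains harmful. Evidence across labs is mixed, so survey-based recipes should default to DNA and be checked in the host.

That distortion, however, requires read shares to be converted into cell shares. Her ratios come from counting cells, and a counted cell scores once however many ribosomes it holds. Inflated reads never enter the mixing calculation, so she need not redo it from DNA.

The ordinary reading stands. A mixture that merely lacked benefits would match the germ-free control. These isolates, at this dose and in these proportions, harm larvae under her rearing conditions.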